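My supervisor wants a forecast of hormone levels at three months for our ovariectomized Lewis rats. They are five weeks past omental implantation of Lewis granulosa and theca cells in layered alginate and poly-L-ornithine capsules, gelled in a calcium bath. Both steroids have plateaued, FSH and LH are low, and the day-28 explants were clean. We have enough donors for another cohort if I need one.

My first instinct is to draw flat lines, perhaps bending progesterone upward for luteinization. But both guesses treat the alginate as unchanging. A better forecast is that progesterone may stay level while estradiol starts sinking somewhere around days 40-60, ending above untreated values.

How sure am I? Only moderately. Coated capsules in the omentum can behave that way, whereas bare calcium beads beneath the skin can deliver for twelve weeks. The disagreement between labs is unexplained, so I have to watch our animals.

Above all, then, I will book estradiol assays every week until day 90, with no thinning out in the last month. The other hormones go on the same schedule, but low gonadotropins will not reassure me. They can persist through an estradiol loss, as can good viability, whole capsules and minimal fibrosis.

For references I need intact rats and ovariectomized rats with cell-free capsules. Calling mean estradiol T in grafted rats and C in cell-free controls, I will report R = (T90 − C90)/(T30 − C30). One means the contribution lasted, and one half means half remains.

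The spare donors can supply parallel calcium and strontium chloride groups, identical in everything else. I will first find a strontium concentration that gives good integrity, survival and secretion. Because strontium influences bone, cell-free controls must match each crosslinker. Then I will fit every rat's slope beyond day 40 and compare the groups. I will also request von Kossa staining on early and final explants.

What would a fall in estradiol alone mean? I would suspect the gel first, since replacing calcium with strontium can remove both the fall and the calcified appearance. Seeing mineral and loss only with calcium would back that up. Loss with both ions, or increasing progesterone, would redirect me toward dying cells, poor oxygenation or luteinization.

My forecast will note that the remedy has little evidence behind it, that stiffness might be the real cause, and that other sites, cells, mismatched hosts or longer times need fresh testing.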